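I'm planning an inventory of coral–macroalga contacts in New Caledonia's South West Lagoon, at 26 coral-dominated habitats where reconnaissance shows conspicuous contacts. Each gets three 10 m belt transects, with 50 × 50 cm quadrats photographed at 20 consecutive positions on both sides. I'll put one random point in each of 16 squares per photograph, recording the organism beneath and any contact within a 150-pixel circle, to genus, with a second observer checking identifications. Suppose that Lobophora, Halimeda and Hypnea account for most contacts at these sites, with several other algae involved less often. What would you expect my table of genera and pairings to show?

If I imagine this table turning out wrong even though both observers agreed, I have to look at what never reached either observer: contacts that the points missed or the camera could not see.

My first thought is that the sampling might be too sparse. But 26 sites with three transects and 40 photographs each gives 3,120 photographs and 49,920 points. Even if only 2% of points yielded a contact, a rough and cautious figure for these sites, I would have about a thousand records. A pairing making up 1% of contacts would then appear about ten times. Patchiness weakens that calculation, and I would miss some rare pairings, particularly at individual sites, but it could hardly displace the three dominant algae.

Next I wonder about the overhead view. Lobophora grows around branch bases and beneath plates, Halimeda sits in crevices, and fine Hypnea tangles between branches, so some contacts will be hidden. An alga lying below a branch could also appear to touch it. These errors could shift the percentages or swap close ranks, but overturning the result would require losing most contacts of a dominant genus. That seems unlikely where contacts are already conspicuous and all three algae can be recognised to genus in good photographs.

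I therefore expect the table to recover the real pattern. Lobophora, Halimeda and Hypnea should account for most records, each paired with several coral genera, followed by a tail of less frequent algae and many rare or empty combinations. The largest counts should involve the locally abundant corals, probably Acropora, with others such as Montipora, Porites and Pocillopora, and the mix will vary among sites. I would go ahead as planned and describe it as an inventory of visible contacts in these selected habitats, bearing in mind that a frequent pairing may simply reflect two abundant partners.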